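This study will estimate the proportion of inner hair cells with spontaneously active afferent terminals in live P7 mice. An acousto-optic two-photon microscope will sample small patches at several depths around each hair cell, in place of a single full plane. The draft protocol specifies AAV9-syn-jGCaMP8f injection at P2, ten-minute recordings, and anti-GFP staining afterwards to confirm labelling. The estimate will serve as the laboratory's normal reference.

Five days of viral expression may leave these small terminals too dim for reliable detection. Acousto-optic scanning still depends on photon counts, so most transients could be missed and active hair cells scored as silent. Antibody staining cannot establish adequate live brightness.

The reference cohort will therefore carry NeuroD1-Cre and Cre-dependent GCaMP6f. Any injected animals will be analysed separately, with their values reported as lower bounds.

We will exclude preparations with ruptured ducts and sample both faces of each hair cell. Motion-corrected traces will be expressed as (F − F0)/F0, with F0 denoting baseline. Qualifying peaks must exceed twice the trace's standard deviation and span over 200 ms at half maximum. The primary outcome will be the number of hair cells with a qualifying terminal event in ten minutes, divided by the number with visible terminals.

Low expression is a likely but untested explanation for poor viral detection, and transgenics may also lose events. We will therefore plot terminal rates against baseline brightness and noise at each depth before interpreting any silence.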